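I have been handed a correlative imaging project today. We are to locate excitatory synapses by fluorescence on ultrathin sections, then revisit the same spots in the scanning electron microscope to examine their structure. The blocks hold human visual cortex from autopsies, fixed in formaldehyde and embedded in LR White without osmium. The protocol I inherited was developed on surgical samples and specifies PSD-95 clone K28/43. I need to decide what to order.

Labeling in resin depends on the particular clone and the tissue's history, so the surgical success guarantees nothing here. K28/43 barely labels autopsy synapses, and I would be steering the electron microscope toward background specks.

I will order K28/77, K28/74 and K28/37, which share its immunization but work in autopsy cortex. Before booking microscope time, I will titrate each on our blocks and keep whichever best gives puncta opposite synapsin across neighboring sections. Since the evidence behind these choices is slim, I want to see that pattern in several donors myself.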